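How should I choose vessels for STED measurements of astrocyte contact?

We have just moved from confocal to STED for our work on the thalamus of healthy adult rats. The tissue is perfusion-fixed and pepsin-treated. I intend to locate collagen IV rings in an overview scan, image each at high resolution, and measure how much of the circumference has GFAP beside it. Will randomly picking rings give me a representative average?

Pick and outline your vessels with an independent label, such as an endothelial stain, after checking that it persists inside thick GFAP cuffs and leaves GFAP staining intact. Then divide the circumference within a fixed distance of GFAP by the total circumference.

In tissue like yours, the best-wrapped vessels often have no visible collagen IV ring, even with pepsin. They would never enter your random sample, pulling the average down, and finer resolution cannot restore absent staining. This rests on limited observations, so count how often your own GFAP-rich and GFAP-poor vessels lack rings.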